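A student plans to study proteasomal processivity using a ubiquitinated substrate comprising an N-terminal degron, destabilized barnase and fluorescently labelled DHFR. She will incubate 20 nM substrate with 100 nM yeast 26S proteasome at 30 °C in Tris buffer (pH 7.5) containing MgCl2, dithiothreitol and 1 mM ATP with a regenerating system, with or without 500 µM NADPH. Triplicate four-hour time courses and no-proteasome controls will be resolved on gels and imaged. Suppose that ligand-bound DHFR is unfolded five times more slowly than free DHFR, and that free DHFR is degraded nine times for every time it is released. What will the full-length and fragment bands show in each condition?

I picture the proteasome engaging the degron, digesting the destabilized barnase and arriving at DHFR. There it either unfolds and destroys the labelled domain or releases it as a fragment that, having lost its ubiquitinated degron, is largely safe from further attack. The fragment yield reflects competition between those two rates.

If she reached a wrong conclusion with clean no-proteasome controls, what could they have missed? They could not reveal NADPH acting on the proteasome itself. To mimic the expected result, though, it would have to shift the balance between unfolding and release severalfold. NADPH binds DHFR tightly and specifically, whereas at the proteasome's nucleotide sites it would be a poor competitor against 1 mM regenerated ATP. I think a large direct effect is unlikely, and general inhibition would probably show up as slower loss of full-length substrate.

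The controls would also miss NADPH decaying during the incubation. However, at pH 7.5 in Tris it should mostly survive four hours, and 500 µM is roughly hundreds of times the concentration needed to bind DHFR. Even losing half would barely alter occupancy, and there is no dihydrofolate to drive its consumption.

For free DHFR, unfolding and release compete at 9 to 1, so one molecule in ten is released. With unfolding five times slower and release unchanged, they compete at 1.8 to 1, so the released fraction is 1/2.8.

I expect the full-length band to disappear at about the same rate with or without NADPH, because engagement and barnase removal precede the DHFR barrier. A smaller, DHFR-sized fluorescent band should accumulate and level off at about 10% of the consumed full-length signal without NADPH and about 36% with it, a roughly 3.6-fold increase. The rest becomes small fluorescent peptides. Without proteasome, the full-length substrate should persist and no fragment should appear.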